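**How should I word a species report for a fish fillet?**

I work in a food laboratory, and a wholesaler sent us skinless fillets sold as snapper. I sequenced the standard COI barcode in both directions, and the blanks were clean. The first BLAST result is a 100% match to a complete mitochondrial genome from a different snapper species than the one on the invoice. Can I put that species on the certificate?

**Best answer**

Check that genome's identity first. Your result shows that two sequences agree, but the name could come from a misidentified fish, or that stretch could be misassembled. Neither a perfect score nor a long record rules this out.

List the plausible snappers and substitutes, with synonyms, and see which have COI records. If the invoiced species is missing, it never had a chance to win your search.

Download several independent, voucher-backed sequences per candidate, filling gaps with authenticated whole fish. Cut everything, including the mitogenome, to your amplicon, align it, and run a maximum-likelihood tree with bootstraps. Does the genome fall among others of its name? Also divide differing sites by compared sites between your fillet and each of those records. If only the genome is close, set it aside and use the verified references, although it might prove to be a real divergent lineage.

Fillets offer little morphology, so confirm with a second marker checked in the same way. Use a nuclear one if the candidates hybridise or share mitochondria. If the evidence conflicts, report a provisional identification and retain tissue.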